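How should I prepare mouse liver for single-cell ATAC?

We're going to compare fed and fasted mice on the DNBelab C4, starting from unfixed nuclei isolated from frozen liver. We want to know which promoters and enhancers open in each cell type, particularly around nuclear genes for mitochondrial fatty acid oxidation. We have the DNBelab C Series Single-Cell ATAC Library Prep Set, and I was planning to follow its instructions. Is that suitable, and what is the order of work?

**Best answer**

Yes, the standard preparation suits your question.

The C4 experiment that calls for something different is one where you want mitochondrial DNA and open chromatin from the same cell, for instance to call mitochondrial variants. There you fix whole cells in cold absolute methanol, since the formaldehyde fixation used on 10x can give a low share of mitochondrial fragments on C4.

You are using unfixed nuclei and asking about nuclear genes. Their protein products work in mitochondria, but their promoters and enhancers lie on the chromosomes, so the nuclei contain everything you need.

1. Homogenize the frozen liver gently in cold nuclei isolation buffer, following your usual tissue protocol with its normal detergents. Handle fed and fasted samples together so that diet doesn't coincide with preparation day.
2. Filter out clumps, clear the debris and wash the nuclei, keeping them cold throughout.
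3. Resuspend them, count with DAPI and dilute to the input that the kit specifies.
4. Tagment with the kit's Tn5 transposase, which inserts adapters into accessible DNA.
5. Load the nuclei and barcoded beads on the C4. Complete the droplet reaction, emulsion breaking, amplification and cleanup as the manual directs.
6. Sequence, align to the mouse reference, assign fragments to cells and remove duplicates. Discard mitochondrial reads as you normally would.
7. Select cells by unique nuclear fragments and transcription start site enrichment, and remove doublets.
8. Cluster and annotate the cells, then call peaks. Sum the counts for each cell type within each mouse, and compare fed with fasted animals using mice as the replicates.

Isolating nuclei is meant to leave most mitochondria behind, and fewer mitochondrial reads means more sequencing spent on your enhancers. Go ahead with unfixed nuclei and the kit as written.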